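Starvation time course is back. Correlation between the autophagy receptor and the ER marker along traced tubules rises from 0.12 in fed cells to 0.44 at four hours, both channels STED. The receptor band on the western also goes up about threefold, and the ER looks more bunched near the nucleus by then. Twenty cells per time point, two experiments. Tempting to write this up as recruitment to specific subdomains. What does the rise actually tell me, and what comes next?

The rise shows that the signals vary together more, but doesn't yet establish subdomain recruitment. Threefold more receptor lifts correlation simply by improving signal over noise, and bunched ER brightens both channels wherever tubules overlap. Even uniform ER coating could produce your result.

First, reanalyse only isolated peripheral tubules, and thin the four-hour receptor photon counts to fed levels, matching background. If r collapses, crowding or brightness could explain it. Thinning won't mimic sparse labelling, so if the fed receptor is just scattered dots, pilot it as a GFP fusion in confocal, keeping STED for the ER. That may give steadier profiles, though only at about 250 nm resolution.

Then measure receptor clusters per micron and their intensity relative to the ER marker. Starve and co-stain for LC3 or FIP200, comparing overlap against profiles shifted along each tubule. Enrichment there, lost in an expression-matched LIR mutant for LC3, would support specific recruitment. Add a third experiment and use experiments as your replicates.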